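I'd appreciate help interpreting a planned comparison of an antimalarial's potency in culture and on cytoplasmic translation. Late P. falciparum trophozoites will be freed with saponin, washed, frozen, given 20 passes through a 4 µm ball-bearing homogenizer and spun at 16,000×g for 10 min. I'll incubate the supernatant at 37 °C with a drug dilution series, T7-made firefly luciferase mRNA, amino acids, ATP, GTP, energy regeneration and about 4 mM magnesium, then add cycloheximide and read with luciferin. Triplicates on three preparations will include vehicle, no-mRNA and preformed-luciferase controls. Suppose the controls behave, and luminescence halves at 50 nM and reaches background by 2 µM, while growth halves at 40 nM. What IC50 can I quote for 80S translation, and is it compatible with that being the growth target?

The no-mRNA control establishes that the light comes from newly made protein, and the preformed-luciferase control rules out inhibition of the enzyme itself. Could mitochondrial or apicoplast ribosomes be making some of that protein? They would have to supply a sizeable share of the signal to move the midpoint. Cytoplasmic ribosomes vastly outnumber them, and organelles that survive homogenization largely pellet at 16,000×g. Any that leaked out would need their own factors and tRNAs, now heavily diluted, to initiate on a reporter at a magnesium concentration suited to eukaryotic translation. Their contribution should be negligible, and the fall to background leaves no sign of a second, resistant source.

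The 50 nM and 40 nM midpoints differ by only 1.25-fold, which is within ordinary variation for these assays.

You can quote an IC50 of about 50 nM for cytoplasmic (80S) translation in the extract, with a confidence interval from your three preparations. That is fully compatible with translation being the target responsible for growth inhibition.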